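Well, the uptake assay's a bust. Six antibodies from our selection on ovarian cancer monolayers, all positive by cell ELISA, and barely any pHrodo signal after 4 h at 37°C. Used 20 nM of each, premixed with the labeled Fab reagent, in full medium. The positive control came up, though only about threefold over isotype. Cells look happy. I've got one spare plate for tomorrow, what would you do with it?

I'd use the plate for an overnight time course. With your positive control only threefold over isotype, slower uptake could easily be hidden at 4 h.

Run all six, the positive control and isotype at 20 and 60 nM in duplicate, keeping about a threefold molar excess of Fab, plus Fab-only wells. Check first that the Fab recognizes your antibodies' species and format. Image at 4, 8 and 24 h in phenol red-free medium, then finish by flow if possible, without fixing.

In spare wells, stain live cells on ice with the same concentrations and a conventional secondary, since ELISA can flatter weak or fixation-dependent binders. Poor staining means a binding problem. Good staining without overnight signal suggests surface retention or recycling, which an acid-wash uptake assay could separate next.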